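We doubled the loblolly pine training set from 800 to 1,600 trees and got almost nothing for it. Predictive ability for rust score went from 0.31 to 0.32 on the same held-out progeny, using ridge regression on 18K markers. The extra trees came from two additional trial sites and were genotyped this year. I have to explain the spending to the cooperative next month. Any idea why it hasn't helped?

My best bet is that the new trees carry little usable information about these progeny, either because of their rust data or because of how they were merged. Doubling with equally informative trees might have taken you to roughly 0.35 to 0.40.

The quickest test is to train on the old 800 and new 800 separately and predict the same progeny. If the new set gives nearly zero, suspect its phenotypes, genotypes or relatedness. If both predict well, suspect the pooling or ordinary diminishing returns. Then check these in order:

1. The new sites may measure rust differently. Compare incidence, assessment age, scoring scale and heritability by site, since low infection reveals little about resistance. Adjust for site and block, and downweight uninformative trials. If shared families change rank, pathogen virulence may differ, so model sites as correlated traits.
2. The genotyping batches may disagree. Plot allele frequencies in one batch against the other, and check recorded parentage for sample swaps. Correct any flipped allele coding, keep markers reliable in both batches, and impute jointly.
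3. The new trees may be poorly related to the progeny. Count shared parents and compare genomic relationships. Distant relatives add little in loblolly because linkage disequilibrium decays quickly, though they may improve prediction in their own families.
4. The model may be limiting you. Re-estimate the ridge penalty if you carried it over, and try BayesB, since fusiform rust resistance involves major genes.

Before presenting, bootstrap the difference between the two runs by family. With only a few hundred progeny, a worthwhile gain could be hidden by noise. Also cross-validate within the new sites, with and without the new trees in training, because that is where the benefit is most likely to show.

If nothing is fixable, tell the cooperative that there is no demonstrated gain for these progeny, show any gain in other families or sites, and direct future genotyping to close relatives of the candidates in well-infected trials.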